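Dear student,

Whenever you keep a mixed population dividing, its better growers gain ground, and the cells you care about may dwindle.

Hamster cells that lack certain surface sugars are used as negative controls in binding tests. A stock can harbour sugar-making cells, of unknown origin, which take over within weeks. The control then binds much as normal cells do, and the sugars seem unimportant.

Drug tests on T cells carrying an HIV reporter can go similarly astray. Untreated cultures lose integrated copies, probably because cells expressing them are outgrown, while a drug that also silences the copies preserves them. A late count hides the drug's inhibition of integration. In each case, time in culture erases a real difference.

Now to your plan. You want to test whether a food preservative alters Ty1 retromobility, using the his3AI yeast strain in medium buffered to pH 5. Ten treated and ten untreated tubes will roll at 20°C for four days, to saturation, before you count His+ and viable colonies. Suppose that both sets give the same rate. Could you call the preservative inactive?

Your count also comes long after many of the events that it is meant to record, leaving time for the mixture to shift. His+ yeast occupy the position of the sugarless cells and the expressing T cells. Their frequency falls with doublings during regrowth, probably through a cost of Ty1 activity, and early stationary cultures can give apparent rates around sixfold below exponential ones. The two sets needn't be affected equally, so you might dismiss a real inhibitor.

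Subcloning can rescue the hamster stock, but your mixture is the measurement itself, so you must sample earlier. Start at 5,000 cells/mL from 30°C precultures, and harvest each set in mid-exponential phase, near 10⁷ cells/mL. If the preservative slows growth, wait until those tubes complete the same eleven doublings. Plate at once, without outgrowth, and repeat at a second exponential density before calling it inactive.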